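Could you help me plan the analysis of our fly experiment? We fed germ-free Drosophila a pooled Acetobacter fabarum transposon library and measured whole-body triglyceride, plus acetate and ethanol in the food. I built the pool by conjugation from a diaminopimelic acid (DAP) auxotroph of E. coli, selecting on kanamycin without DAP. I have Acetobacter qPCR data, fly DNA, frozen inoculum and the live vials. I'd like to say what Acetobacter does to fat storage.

Start by establishing what your flies were fed. Your donor carried the kanamycin resistance gene, so only lack of DAP stood in its way. Survivors could alter acetate, ethanol and host nutrition without registering in your qPCR. Donor can turn up in germ-free mice, but I don't know how readily it persists in flies.

1. Plate the inoculum with and without DAP. Air won't exclude Acetobacter, so use pure cultures to find a medium and temperature that support only the donor.

2. Even with clean plates, run E. coli qPCR or shotgun profiling on flies and food. Include germ-free flies, extraction blanks and homogenate spiked with donor.

3. Follow up signals with donor-specific markers and culture from the vials, because dead cells also leave DNA.

4. If you find none, compare triglyceride between groups using vials as replicates, and give your detection limit.

5. If you find donor, report both organisms and their loads. Clean the pool with a second counterselection that Acetobacter tolerates, recheck purity and insertion diversity, and repeat the fat measurement before crediting Acetobacter.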